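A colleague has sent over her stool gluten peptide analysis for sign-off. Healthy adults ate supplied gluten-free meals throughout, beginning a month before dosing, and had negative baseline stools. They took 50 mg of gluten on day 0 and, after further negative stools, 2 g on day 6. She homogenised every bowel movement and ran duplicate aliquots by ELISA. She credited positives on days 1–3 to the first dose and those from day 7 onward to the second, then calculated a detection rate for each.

The attribution is sound. Successive doses become hard to separate when a gram-scale dose, or a normal diet, comes shortly before the dose of interest. Peptides from that large intake can reappear after negative stools, a week or more later, and look just like a new small exposure.

Here the small dose came first. Excretion after 50 mg is expected from about half a day to three days, and about four days is a reasonable allowance before dosing again. She allowed six. The volunteers' ordinary diet ended a month before the first dose, so it is not a plausible source either. Each positive she counted therefore lies in just one dose's window. If stools after day 7 turn negative and then positive again, the 2 g dose is still the source to credit.

She should report the two rates as calculated, dividing the number of participants with at least one positive in each period by the number sampled, with the usual confidence intervals. No indeterminate category or carryover correction is needed.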